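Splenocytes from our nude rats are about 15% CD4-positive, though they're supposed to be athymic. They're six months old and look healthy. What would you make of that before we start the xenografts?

Most likely these are largely marginal zone B cells, monocytes and macrophages, which carry CD4 in rats and need no thymus. The B cells are numerous and can be as bright as T cells, though their share in nudes needs checking. Nude rats also accumulate some T-like cells with age, so at six months you may have a mixture.

Stain for CD3, CD4, CD45RA, HIS57 and CD11b/c with a viability dye, ideally alongside a normal rat spleen. CD3-negative marginal zone B cells (CD45RA-positive, HIS57-bright) and CD4-dim myeloid cells are no reason to delay. A modest CD3-positive population fits with age, whereas near-normal T cell numbers should prompt a check of the genotype and for a thymus.

For the xenografts, I'd use animals aged six to ten weeks if possible, since take tends to be poorer in older nudes. If you must use these, pilot your line in three to five first, and switch to a Rag/Il2rg-deficient strain if grafts are rejected even in young animals.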